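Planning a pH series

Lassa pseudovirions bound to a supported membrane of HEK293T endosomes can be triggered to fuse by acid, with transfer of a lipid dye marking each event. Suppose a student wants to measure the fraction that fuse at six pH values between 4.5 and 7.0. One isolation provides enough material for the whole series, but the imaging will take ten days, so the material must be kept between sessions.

The right place for it is the refrigerator. Endosomes stored at −80 °C produce malformed membranes on which fusion fails, for reasons still unknown. Because docking is unaffected, counting bound particles gives false reassurance.

At 4 °C the preparation serves for two weeks and gives up about one quarter of its fusion activity. The student should therefore examine the membranes daily and repeat one acidic reference condition alongside each day's pH values, so that ageing does not distort the curve. The ten-day series should be run entirely from refrigerated stock.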